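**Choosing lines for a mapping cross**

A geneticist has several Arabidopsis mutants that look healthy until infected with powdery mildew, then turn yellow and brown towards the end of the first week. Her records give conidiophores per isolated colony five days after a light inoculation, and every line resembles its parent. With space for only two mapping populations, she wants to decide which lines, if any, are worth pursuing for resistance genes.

The choice requires a measurement taken after the host has responded. Dying tissue cannot feed mildew, but at low spore densities it may die late and only in small patches. Her existing counts could therefore lead her to discard resistant lines.

She should first retest at about 100 conidia/mm² and score on day seven. Mutants and parent are inoculated together at three weeks old, with agar-coated coverslips to verify the dose. One leaf from each of at least ten plants per line is stained with trypan blue. Mature conidiophores are counted in five random fields of 0.16 mm² per leaf, necrotic and bare fields included. Since colonies overlap, the score is:

Conidiophores/mm² = total count ÷ (number of fields × field area).

Lines that score below the parent in independent inoculations, with plants as replicates, are candidates for crossing. A parallel test at 1 conidium/mm² shows whether early growth is also affected.

These conditions may not suit every mutant. Before rejecting a line, she should confirm that its lesions appeared about three days before harvest.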